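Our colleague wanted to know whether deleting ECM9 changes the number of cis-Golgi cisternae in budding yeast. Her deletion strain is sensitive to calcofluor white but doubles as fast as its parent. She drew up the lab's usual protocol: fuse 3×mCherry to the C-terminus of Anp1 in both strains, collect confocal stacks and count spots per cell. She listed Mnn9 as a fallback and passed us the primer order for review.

A spot count reflects how much marker reaches and stays in the cisternae, as well as how many cisternae exist. Anp1 and Mnn9 stay there by retrograde transport, and both are depleted from the ecm9Δ Golgi. Dim cisternae could therefore be scored as missing, however small the tag.

She may also never get the strain. Both proteins help mannosylate the wall, and a bulky tag probably weakens them more than this mutant can bear, despite its normal growth. That explanation is unproven. Dissecting tetrads from a tagged heterozygous diploid would test lethality.

We recommend changing the order to Yol107w, a Golgi membrane protein that accepts C-terminal 3×EGFP in both backgrounds. Vrg4 is no fallback, since it supplies the same enzymes with GDP-mannose.

She should transform both strains together, tagging SEC7 as a control. Because Yol107w's cis specificity needs confirming, she should check its overlap with Anp1 in the parent. Before counting, she should compare it with Sec7 and measure total and punctate fluorescence in both strains. Restoring ECM9 should reverse any real difference.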